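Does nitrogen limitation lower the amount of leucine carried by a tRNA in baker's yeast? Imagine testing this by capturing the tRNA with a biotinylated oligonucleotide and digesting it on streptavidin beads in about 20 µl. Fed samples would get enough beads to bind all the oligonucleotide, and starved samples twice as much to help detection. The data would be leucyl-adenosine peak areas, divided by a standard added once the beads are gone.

A quick reading could blame starvation for a drop caused by the beads. Each signal is the charged tRNA supplied multiplied by the procedure's yield, so:

Starved/fed signal ratio = charged tRNA ratio × yield ratio.

The measurement reflects biology only when the yield ratio is one. For *E. coli* phenylalanine tRNA on one magnetic bead product, doubling beads that already cover the probe makes it roughly 0.4. A standard added afterward never experiences that loss and cannot divide it out. To make the yields cancel, give both groups the same bead mass, starting with just enough rated capacity for the oligonucleotide.

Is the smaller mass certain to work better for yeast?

No. The cause of the loss is unknown, and other tRNAs may behave differently. Divide one yeast preparation between that mass and twice it, with replicates. For each tube, sum the isomer areas, divide by the standard's area, and scale from aliquot to total supernatant volume.

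Choose the mass that scores higher. If detection is still poor, increase the RNA, and keep both amounts identical for fed and starved samples.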